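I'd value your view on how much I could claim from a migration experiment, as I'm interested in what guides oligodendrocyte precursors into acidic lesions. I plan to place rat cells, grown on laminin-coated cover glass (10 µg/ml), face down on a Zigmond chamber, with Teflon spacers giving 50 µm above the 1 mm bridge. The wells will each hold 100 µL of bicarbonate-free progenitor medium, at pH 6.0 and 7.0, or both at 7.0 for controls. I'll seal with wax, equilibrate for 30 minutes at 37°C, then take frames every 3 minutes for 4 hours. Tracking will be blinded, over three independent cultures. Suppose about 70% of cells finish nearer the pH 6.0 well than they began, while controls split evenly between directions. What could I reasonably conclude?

I first want to know whether the gradient lasts. A 50 µm gap along roughly 20 mm of bridge has a cross-section of about 1 mm². With buffer diffusing at roughly 0.0005 to 0.001 mm² per second, the gradient forms within your equilibration period and exchanges only about 2 to 4 µL per hour between the 100 µL wells. Roughly 70 to 85% of the difference in buffer composition should survive, and wax limits evaporation and flow. Flattening would in any case weaken a bias rather than create one.

Next I ask what else differs from the control. Gradient cells sit at a lower average pH, so changes in speed or adhesion won't cancel. Could slowing in acid mimic attraction? It can eventually make cells accumulate, but you are scoring each cell's displacement. A cell travelling roughly 50 µm samples only about 0.05 pH unit, so even a twofold speed difference across the bridge changes its speed by just a few percent. That is far too little to turn 50:50 into 70:30. The even control split also argues against tilt or drift inherent to the chamber.

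If the bias holds across the three cultures, I'd conclude that rat oligodendrocyte precursors on laminin migrate preferentially towards the acidic side of a gradient of nominally one pH unit per millimetre. That makes acidity a plausible guidance cue in lesions. It doesn't identify the sensing mechanism or show that pH drives recruitment in vivo, where other matrices and cues are present.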